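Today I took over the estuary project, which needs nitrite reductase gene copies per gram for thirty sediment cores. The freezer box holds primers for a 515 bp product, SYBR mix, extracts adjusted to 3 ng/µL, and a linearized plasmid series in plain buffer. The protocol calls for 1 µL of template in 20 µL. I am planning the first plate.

My sediment wells will hold 0.15 ng/µL of DNA and my standards almost none. At this product length, that gap can leave the standards amplifying less efficiently and inflate every estimate, however tidy the calibration looks. I will therefore make one master mix containing pUC19, screened against my primers, at 0.05 ng/µL final. To see whether it works with our reagents, I will have LinRegPCR fit each well's raw trace and take 100 × (10^slope − 1) as percent efficiency. I will trust the counts when standards and sediments agree.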